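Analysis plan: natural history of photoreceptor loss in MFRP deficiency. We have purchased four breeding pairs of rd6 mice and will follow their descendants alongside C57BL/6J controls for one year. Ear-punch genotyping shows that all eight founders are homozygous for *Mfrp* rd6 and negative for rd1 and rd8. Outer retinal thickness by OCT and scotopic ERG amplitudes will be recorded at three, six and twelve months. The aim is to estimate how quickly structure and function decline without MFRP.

Before any pairing, we will genotype every founder for *Pde6b* rd10 by amplifying exon 13 and Sanger sequencing c.1678C>T. On the coding strand, C alone is wild-type, overlapping C and T peaks indicate a carrier, and T alone indicates a homozygote.

The existing results cannot substitute, because the rd1 assay examines exon 7. Purchased rd6 stock can harbor rd10, and two carriers produce about one-quarter homozygous pups. These lose the outer nuclear layer by six weeks and would greatly inflate the loss attributed to MFRP.

Only rd6 homozygotes that are wild-type for rd1, rd8 and rd10 will breed. We will archive their DNA and test later imports identically.

We will add OCT at four and six weeks for the first litters and keep watching subsequent generations. Detachment or severe thinning in a subset will prompt a search for a second mutation before data are pooled.

This contamination is documented in just one colony, so its frequency is unknown. One additional amplicon per founder will establish our own status.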